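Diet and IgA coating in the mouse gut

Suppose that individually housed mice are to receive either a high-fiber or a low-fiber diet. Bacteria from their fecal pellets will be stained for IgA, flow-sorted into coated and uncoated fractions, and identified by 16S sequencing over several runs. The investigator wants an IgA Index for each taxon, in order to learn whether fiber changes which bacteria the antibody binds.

Most people would begin by rarefying all libraries to one size and treating the samples as comparable. Yet in flow-sorted stool from young children, sequenced by V4 MiSeq and denoised with DADA2, rarefied index profiles still vary with how unequal the two fractions' raw read counts were. The cause is unknown. A mouse experiment lies outside that setting, so look for the association in your own data.

Start with the number that rarefaction discards. For each mouse, record rel_depth = log2(IgA+ reads / IgA− reads), and graph it by diet and run. Diets that hardly overlap must be described as confounded with imbalance.

Next, rarefy to a common depth, such as 5,000 reads. Let pos and neg be a taxon's coated and uncoated relative abundances, each increased by 0.0000001. Its index is −(log pos − log neg) / (log pos + log neg). Discard taxa undetected in at least three quarters of any run's samples.

Use PERMANOVA on Euclidean distances between profiles to test rel_depth and run. Differences between runs may survive ComBat or percentile normalization. Then fit index ~ diet + rel_depth + run for each taxon, adding facility, age and sex where they vary, and control the false discovery rate. Fit it again without rel_depth, since this adjustment is not proven to improve accuracy and could subtract part of a true dietary effect. Bootstrap the hits and confirm their direction across runs.

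When the fits disagree, take deeply sequenced, balanced pairs and thin one fraction's raw reads to the imbalances you observe, keeping above the rarefaction depth. Reprocess from denoising onward. A shift exceeding repeat-rarefaction noise calls for trying equal read counts before denoising, to see whether it vanishes. Without such a shift, examine run, biomass, blanks and the percentage of coated cells before believing the adjusted result.

Present the diet effects from both models side by side.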